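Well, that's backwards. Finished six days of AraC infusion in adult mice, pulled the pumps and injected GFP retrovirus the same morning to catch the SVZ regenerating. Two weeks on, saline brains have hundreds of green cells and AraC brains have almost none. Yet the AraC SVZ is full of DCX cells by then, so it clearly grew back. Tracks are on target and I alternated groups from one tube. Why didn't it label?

You almost certainly injected too early. Retrovirus needs cells to pass through mitosis and stays infectious for only hours. AraC had wiped out the dividing progenitors and neuroblasts, leaving largely quiescent stem cells, and residual drug may also have inhibited reverse transcription. The survivors then rebuilt the SVZ after the virus was gone. Transit amplifying cells return at around two days and neuroblasts at four to five, which fits your unlabeled DCX cells.

For the next run:

- Inject at two and four days after pump removal, with about three mice per time and matched saline controls. I'd bet on day two for catching early regeneration, while day four should label more cells.
- Give parallel mice EdU at 50 mg/kg on days zero, two and four, and collect two hours later. A nearly empty SVZ on day zero would support the timing explanation.
- Count the olfactory bulbs too, since most labeled progeny will have migrated there by two weeks. Check those from this cohort if you kept them.

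If you want the surviving stem cells themselves, label before AraC using GLAST-CreER with a reporter, finishing tamoxifen a week or two before infusion. Lentivirus is the alternative without breeding, as it infects quiescent cells, though it also labels ependyma and other neighbors.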